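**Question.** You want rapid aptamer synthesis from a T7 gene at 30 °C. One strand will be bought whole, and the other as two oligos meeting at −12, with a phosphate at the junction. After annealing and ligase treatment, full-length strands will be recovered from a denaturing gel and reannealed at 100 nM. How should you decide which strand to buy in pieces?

**Model answer.** A junction inside a protein's binding site invites caution, since the protein may respond differently to a break in each strand. In unligated T7 promoters it does: a template nick at −12 performs close to intact DNA, but a non-template nick roughly doubles response times.

That difference requires a nick to be present during transcription. Here ligase seals the junction, and the denaturing gel excludes unjoined pieces. Either route therefore gives the same continuous duplex. Split whichever strand is cheaper or more convenient, prepare the gene as described, and expect the rate of an intact promoter.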